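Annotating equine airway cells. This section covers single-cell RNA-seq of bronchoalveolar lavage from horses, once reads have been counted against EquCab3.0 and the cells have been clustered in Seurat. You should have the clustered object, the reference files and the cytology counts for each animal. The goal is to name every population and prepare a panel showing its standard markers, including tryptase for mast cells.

Tryptase (TPSAB1/TPSB2) appears to be labelled RET in this assembly, reportedly in NCBI annotation release 103. Searching its usual symbols or unnamed loci will therefore miss the counts.

1. Locate mast cells with MS4A2, FCER1A, LTC4S, HPGDS and GATA2, so that their identity does not depend on tryptase.
2. Sort their markers by fold change and inspect any out-of-place name, starting with RET. A mislabelled gene keeps its expression pattern.
3. Align the candidate's protein from our reference with human tryptases. This step matters most, because other releases may be named correctly. Require high homology, the catalytic histidine, aspartate and serine, and roughly 275 residues. True RET has about 1,100.
4. Run `FeaturePlot(obj, features = "RET")`, since tryptase should overlap MS4A2 and FCER1A.
5. If both checks agree, write "tryptase (annotated as RET)" on figures. The evidence is indirect and cannot separate TPSAB1 from TPSB2.
6. Fix the mapping before orthologue conversion or pathway analysis, which would otherwise treat a protease as a kinase.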